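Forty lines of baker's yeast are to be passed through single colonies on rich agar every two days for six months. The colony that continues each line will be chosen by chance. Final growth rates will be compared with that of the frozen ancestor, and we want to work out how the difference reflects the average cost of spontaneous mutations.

Most people would touch a toothpick to each colony's middle. Consider what that samples.

1. Each line inherits only what its next founder carries.
2. That founder comes from the region touched.
3. The starved middle probably favors endurance, and the rim speed.
4. Repetition compounds this preference, so middle picking should yield slower, hardier lines than rim picking, inflating the apparent cost.

Every living cell therefore needs equal odds. Lift the entire chosen colony, vortex it in sterile saline, and streak that mixture. The bias's size in yeast is unknown, but parallel middle-picked lines would test it.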